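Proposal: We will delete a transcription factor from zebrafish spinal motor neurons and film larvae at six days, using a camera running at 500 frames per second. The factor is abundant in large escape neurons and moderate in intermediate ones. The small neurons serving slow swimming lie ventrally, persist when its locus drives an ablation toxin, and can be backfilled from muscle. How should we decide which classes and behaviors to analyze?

Review: Your only information about the factor in the small neurons is that they stay alive. Whenever detection requires a further event, real positives that fail to trigger it get filed with the negatives. A bacteriophage, for instance, can multiply in a bacterial strain yet form no plaque, because a visible clearing also requires repeated spread through agar.

Your further event is death. A weakly active locus might supply useful amounts of factor without a lethal amount of toxin. If so, studying only the larger classes would wrongly confine the gene's role to fast movement.

Surviving such an ablation does not establish independence from the gene. In mouse retina, cells spared by Brn3b-driven toxin still express some Brn3b. Deletion shrinks them along with their higher-expressing relatives, and the behavior they support weakens. For your fish this is only a suspicion, so let a direct measurement decide.

Backfill all three classes in controls and quantify fluorescent in situ signal per cell, minus background, with mutant tissue as the specificity check. If the small neurons contain transcript and size follows expression, include them and predict that they will become smaller still. Compare matched segments, count the cells, and measure the speed and regularity of slow swimming as well as escapes.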